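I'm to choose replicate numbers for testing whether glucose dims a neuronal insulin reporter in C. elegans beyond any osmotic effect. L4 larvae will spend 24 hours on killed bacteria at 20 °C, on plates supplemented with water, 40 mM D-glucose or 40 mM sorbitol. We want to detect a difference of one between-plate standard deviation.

Bacteria consuming the sugar would be the obvious worry, but ours will be dead.

My calculation rests on subtracting one additive's effect from another's. If a control shares the treatment's activity, that subtraction removes real signal, and the experiment ends up too small. L-glucose would do this: it has the same chemical reactivity as D-glucose and lowers this reporter itself, so it can't be the sole osmotic control.

Our comparator, though, is sorbitol. It supplies the osmolarity without being a reducing sugar, and at 40 mM it doesn't lower this reporter. The water plates already provide a baseline. I have no hidden shrinkage to allow for.

I'll use the ordinary n ≈ 16(SD/difference)² for 80% power at 5% significance, pour about 16 plates per condition, and compare glucose directly with sorbitol.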